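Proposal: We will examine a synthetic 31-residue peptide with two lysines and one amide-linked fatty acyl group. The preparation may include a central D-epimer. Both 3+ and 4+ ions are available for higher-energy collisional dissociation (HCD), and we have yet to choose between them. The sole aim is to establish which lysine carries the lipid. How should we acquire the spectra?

Review: Many would fear losing the lipid during fragmentation, but an amide linkage generally survives well enough to be mapped.

Choosing one ion to speak for a molecule calls for thought, since a setting can produce excellent spectra while concealing a difference between isomers. That matters when the answer rests on relative peak heights. In a lipidated peptide of this length, 3+ can fragment well yet miss a central D-residue that 4+ reveals, for unknown reasons.

Your epimer might go unseen in just that way. However, you are asking only where the lipid sits, and inverting a residue changes no fragment's mass. Both epimers give the same answer.

Proceed as for ordinary modification mapping. Take whichever precursor gives better coverage between the lysines, including 3+, match b and y ions within 10 ppm, and assign the lysine at which the series acquire the lipid's mass.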